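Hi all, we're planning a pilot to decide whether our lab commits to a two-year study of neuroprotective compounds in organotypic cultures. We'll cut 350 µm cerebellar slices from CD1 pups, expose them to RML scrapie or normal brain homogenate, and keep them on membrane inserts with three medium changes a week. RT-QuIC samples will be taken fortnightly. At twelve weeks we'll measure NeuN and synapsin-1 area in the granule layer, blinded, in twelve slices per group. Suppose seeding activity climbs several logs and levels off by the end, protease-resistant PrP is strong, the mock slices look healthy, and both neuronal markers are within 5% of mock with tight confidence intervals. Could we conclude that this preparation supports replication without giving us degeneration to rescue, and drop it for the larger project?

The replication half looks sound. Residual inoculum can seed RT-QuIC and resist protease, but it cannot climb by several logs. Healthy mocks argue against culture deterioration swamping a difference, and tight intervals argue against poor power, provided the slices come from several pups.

All of that makes the measurement trustworthy on the day you take it. To abandon the preparation, though, you need it to say something about the following months too. How long will these neurons have lived with a full prion burden? If seeding only levels off near week twelve, hardly any time at all. Replication and injury need not run together, and mice with ordinary PrP levels, such as CD1, carry high titres well before they succumb to RML at about five months. Slices that never degenerate and slices that have yet to start would give you identical numbers.

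Logic leaves both possibilities open, and the choice between them rests on experimental evidence, which is so far limited. Wild-type slices do degenerate, with neuronal and synaptic loss emerging around week twenty, some two months after the plateau. Well-kept cultures can last twenty-four weeks, which leaves a window in which a compound could show protection.

So no, you should not drop the preparation on that result. Carry additional slices from the same batches to twenty and twenty-four weeks, twelve per group at each harvest, and score the same markers blind against healthy age-matched mocks. Decide at twenty-four weeks. Onset may shift somewhat between laboratories, but a twelve-week null cannot settle the question.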